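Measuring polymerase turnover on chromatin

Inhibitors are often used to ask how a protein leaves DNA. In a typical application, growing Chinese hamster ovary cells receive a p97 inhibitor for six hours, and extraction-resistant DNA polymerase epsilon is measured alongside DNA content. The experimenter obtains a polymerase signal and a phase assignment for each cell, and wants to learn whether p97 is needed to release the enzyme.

The customary control is to show that phase proportions are unchanged, but this detects only uneven slowing. A photograph of a stopped conveyor belt looks much like one of a running belt. Likewise, a culture stalled in every phase keeps its normal DNA distribution, and polymerase may remain bound simply because replication is unfinished.

Motion becomes visible when cells are tagged beforehand. Expose sister cultures to 10 µM EdU for 20–30 minutes, keep one as the starting reference, and wash the remainder into drug or solvent. Harvest halfway through treatment, at its end, and when solvent controls complete S phase. After staining for EdU and DNA, select labelled cells that have not divided and calculate:

Position = (mean DNA signal − G1 peak)/(G2 peak − G1 peak).

An advancing population shifts from around 0.5 towards 1. If only the controls shift, polymerase retention cannot be assigned specifically to defective release.

The apparent general arrest under p97 inhibition comes from human cell lines, and outside S phase it rests on markers. Hamster cells must therefore be tested directly at the working dose.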